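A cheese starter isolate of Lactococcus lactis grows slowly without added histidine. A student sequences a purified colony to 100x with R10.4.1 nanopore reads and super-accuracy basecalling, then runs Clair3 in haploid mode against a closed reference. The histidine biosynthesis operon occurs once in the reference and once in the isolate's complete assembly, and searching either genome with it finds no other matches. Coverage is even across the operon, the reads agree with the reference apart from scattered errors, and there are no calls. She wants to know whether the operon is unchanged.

**Question 1. When can accurate, deep nanopore data leave real SNPs uncalled?**

This can happen where a long repeat is also dense with variants. Reads from one copy align to the other and dilute its true alleles, so a haploid caller may stay silent. Coverage can look ordinary because the copies trade reads. Such a locus needs allele counts, a second call with Medaka, and reads anchored in unique flanks or a spanning assembly.

**Question 2. Could that be happening in this operon?**

No. The operon is present once in both genomes and resembles nothing else in them. Its reads have nowhere else to align, and the isolate has no second copy to contribute misleading ones. The even coverage and clean alignments can be taken at face value.

**Question 3. What should the student conclude?**

She should accept the Clair3 result and report that the operon matches the reference. There is no reason to sort reads by their flanks or run another caller. She can now look elsewhere for the cause of the slow growth.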